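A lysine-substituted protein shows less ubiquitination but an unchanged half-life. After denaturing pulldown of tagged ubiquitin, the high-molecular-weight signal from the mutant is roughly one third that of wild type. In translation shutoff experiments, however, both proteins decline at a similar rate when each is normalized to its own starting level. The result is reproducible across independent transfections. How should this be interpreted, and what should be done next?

Most likely, you removed lysines that carry much of the ubiquitin signal but do not limit degradation. The remaining sites may supply enough chains for the proteasome, or the lost chains may be nondegradative, such as K63-linked ones. A pulldown measures the standing pool of conjugates, which need not track degradation rate. For now, you can say that the substitutions reduce the ubiquitin signal without slowing turnover under these conditions.

First check the inputs, because normalizing each chase to its own start hides differences in abundance. A mutant expressed at one third the level would explain the whole result. Quantify the smear relative to input protein on unsaturated blots, and make sure the substitution does not affect your antibody's epitope.

The most informative next experiment is to repeat the chase for both proteins with vehicle, 10 µM MG132, 1 µM of the E1 inhibitor TAK-243, or 100 nM bafilomycin A1. Take five or six points across two to three half-lives, ideally within eight hours. Use five to ten times less plasmid too, since overexpression can saturate the normal pathway and mask a difference.

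If MG132 and TAK-243 both stabilize the mutant, turnover is still ubiquitin dependent and redundant sites are the best explanation. Map those by diGly mass spectrometry or substitute neighboring lysines in clusters, with a lysine-free version as the limiting case. If that still degrades, consider lysines in the tag or N-terminal ubiquitination. Stabilization by MG132 alone suggests ubiquitin-independent proteasomal degradation, while a response to bafilomycin points to lysosomes. If the two proteins respond differently, the mutation may have switched the route, for example through misfolding.

Many substitutions within one folded domain can also mask a stabilizing one, possibly by destabilizing the fold. If that describes your mutant or the lysine-free version, especially if it starts at a lower level, test the best-supported sites singly before calling them dispensable.

To identify the lost chains, immunoprecipitate the protein from denatured lysates after two to four hours of MG132 and probe with K48- and K63-specific antibodies. If K48 signal is preserved while K63 falls, test localization, binding partners or activity, since that is where the mutant is likelier to show a phenotype.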